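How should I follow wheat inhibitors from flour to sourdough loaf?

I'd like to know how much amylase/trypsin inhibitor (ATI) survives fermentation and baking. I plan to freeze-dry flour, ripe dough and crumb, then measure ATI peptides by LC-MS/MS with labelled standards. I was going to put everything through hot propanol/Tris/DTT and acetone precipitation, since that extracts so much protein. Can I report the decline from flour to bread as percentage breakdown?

Test your extraction first, because a change in recovery can look like breakdown. Plenty of extracted protein doesn't guarantee high ATI readings. For some wheat flours, your workflow gives lower totals than mild ammonium bicarbonate, with 0.19, 0.53 and WASI especially low and only WCI higher. Not every lab gets that result, and the order could change in dough or crumb.

Take triplicate 50 mg portions from each stage through your workflow. Extract another three twice in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at 22°C. Spin at 3,550 × g for 25 minutes and vacuum-dry the pooled liquid. Compare individual and total ATIs per gram of original dry flour, scaling up for any propanol extract you didn't precipitate.

Call any decline a loss of extractable ATI. If one workflow reads as high or higher at every stage, use it for the whole series. If they swap places after fermentation or baking, run both and plot two separate time courses.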